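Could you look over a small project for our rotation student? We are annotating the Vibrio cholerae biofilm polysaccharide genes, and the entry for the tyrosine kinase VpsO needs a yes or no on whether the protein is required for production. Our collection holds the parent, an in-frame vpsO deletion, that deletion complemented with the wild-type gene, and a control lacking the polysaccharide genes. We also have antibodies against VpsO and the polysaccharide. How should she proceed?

Most people would compare the deletion with its parent, and that is the right experiment here.

A deletion misleads when it is used to ask whether phosphorylation raises or lowers production. In at least one V. cholerae strain, removing VpsO nearly abolishes output, and certain tail tyrosine-to-phenylalanine changes also lower it, yet a catalytically dead kinase with an intact tail raises it. Finding the direction therefore takes a dead kinase, a phosphatase mutant and their combination. Your entry asks only whether the protein is required, and removing the protein tests exactly that.

1. Confirm the four strains by PCR, so that a mislabelled stock cannot decide the annotation.

2. Grow at least three independent cultures of each in the same medium, at the same temperature and to the same growth stage. Record their densities so that poor growth is not mistaken for poor production.

3. Blot for VpsO. It should be present in the parent, missing from the deletion and restored by complementation.

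4. Prepare polysaccharide samples identically and normalize them to the amount of cells harvested. Spot serial dilutions on one membrane and probe with the polysaccharide antibody.

5. Use the strain lacking the polysaccharide genes to define background. Quantify only spots whose signal changes in proportion to dilution, and express each result relative to the parent. Report anything indistinguishable from background as below detection.

6. Check that complementation restores output. This ties the defect to the missing protein and argues against an effect on neighbouring genes or an unrelated mutation.

Have her run the four strains you already hold. If the deletion loses nearly all output and the wild-type gene brings it back, enter VpsO as required for normal polysaccharide production.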